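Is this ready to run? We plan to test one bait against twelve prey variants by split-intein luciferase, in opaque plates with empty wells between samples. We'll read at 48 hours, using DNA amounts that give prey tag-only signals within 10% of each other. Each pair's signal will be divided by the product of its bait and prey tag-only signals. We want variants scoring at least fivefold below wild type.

Most people would ask about light leaking between wells, but your opaque plates and spacing cover that.

I looked harder at the division, since a reference that moves differently than assumed distorts comparisons. Immunologists can understate a rise in a displayed protein fragment by dividing by its carrier molecule, whose total also rises. In your assay, background can grow much more slowly than the tag-only product, so division penalises well-expressed pairs. Broad screens therefore score pairs by their height above a log-log line fitted to dozens of non-interactors.

To disturb a ranking, though, the divisor must differ appreciably between pairs. You have one bait and preys matched within 10%. Even if background ignored expression entirely, division would shift comparisons by only about 10%, which is trivial beside a fivefold loss. Run the plates, divide as planned, and compare each variant with wild type.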